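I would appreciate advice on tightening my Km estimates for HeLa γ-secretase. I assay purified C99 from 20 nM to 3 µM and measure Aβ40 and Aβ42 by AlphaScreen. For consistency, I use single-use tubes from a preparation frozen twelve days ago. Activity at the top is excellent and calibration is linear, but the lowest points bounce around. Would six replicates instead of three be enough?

Put that effort into fresh C99. Storage at −80°C can spoil the low end without weakening the top, probably through aggregates that bridge beads. Synthetic calibrators miss this bias, and replicates cannot average it away. It appears worse beyond a week, though the evidence is qualitative and shorter storage is not proven safe.

1. On purification day, solubilize membranes in fresh 1% CHAPSO, dilute, and warm at 37°C for two to three hours.
2. Elute, neutralize and quantify C99, and **start the reactions at once** in 0.25% CHAPSO.
3. Set the incubation by time course, expecting lags near 10 minutes for Aβ40 and 30 for Aβ42. Read promptly.
4. Bring C99 below 5 nM, diluting less if necessary to keep Aβ around 0.25–20 nM. Always match C99 in the standards.
5. Serially dilute your lowest-substrate reactions. Dilution-corrected concentrations should agree within replicate error. If no range agrees, repeat with another fresh preparation.
6. Fit the validated rates to v = Vmax[S]/(Km + [S]), giving each peptide its own apparent Km.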